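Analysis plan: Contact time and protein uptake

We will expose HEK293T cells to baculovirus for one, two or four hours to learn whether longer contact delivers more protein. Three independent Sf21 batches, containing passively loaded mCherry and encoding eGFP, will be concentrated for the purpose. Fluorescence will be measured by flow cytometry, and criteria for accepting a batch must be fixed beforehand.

Titre alone will not qualify a batch. In this system, filtration after concentration severely lowers protein delivery while leaving the reporter titre nearly intact. Each harvest will therefore be filtered only as dilute supernatant, through 0.45 µm PVDF, and handled aseptically thereafter. Batch quality will be judged on both mCherry at 6 hours and eGFP at 24 hours after virus addition. The primary analysis will compare background-subtracted 6-hour mCherry across contact times within each batch, using only concentrates that have been left unfiltered.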